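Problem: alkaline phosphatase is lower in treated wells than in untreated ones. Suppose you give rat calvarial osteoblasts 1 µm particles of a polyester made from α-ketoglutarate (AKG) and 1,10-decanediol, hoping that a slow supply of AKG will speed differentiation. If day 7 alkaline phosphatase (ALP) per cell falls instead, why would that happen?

The usual reading blames AKG, but overlooks the diol delivered with it, about one molecule per AKG. In mouse MC3T3-E1 pre-osteoblasts, decanediol particles can strongly lower ALP, while 1,8-octanediol particles raise it. Your rat cells may be responding similarly. The reason is unsettled: released diol, intact particles or synthesis residues could be responsible.

Repeat the assay with viability measurements, adding size-matched octanediol particles and free decanediol at the full-hydrolysis concentration. If only the decanediol particles do harm, repurify and retest. If harm persists, or free decanediol is also harmful, change to octanediol.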